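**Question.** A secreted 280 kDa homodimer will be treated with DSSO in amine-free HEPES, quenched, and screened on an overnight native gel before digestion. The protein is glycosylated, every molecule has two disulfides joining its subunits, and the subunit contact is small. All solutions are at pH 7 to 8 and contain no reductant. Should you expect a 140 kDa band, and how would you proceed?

**Model answer.** Buffer amines competing for the reagent are the familiar concern, but this buffer has none.

The plan also judges an assembly after a long separation, which can undo weak associations and make them appear never to have existed. A noncovalent complex treated with DSSO can split on a native gel while remaining whole in solution, possibly because modified lysines weaken an interface. Such bands call for size-exclusion chromatography before anything is discarded.

That artifact needs halves that can part without breaking a covalent bond. These halves are joined by disulfides, which neither DSSO nor a nonreducing gel cleaves.

Expect a band near 280 kDa and none at half that mass. Run the quenched sample beside untreated protein, read the gel at face value, and digest the batch if it shows clean dimer. No additional sizing run is needed.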